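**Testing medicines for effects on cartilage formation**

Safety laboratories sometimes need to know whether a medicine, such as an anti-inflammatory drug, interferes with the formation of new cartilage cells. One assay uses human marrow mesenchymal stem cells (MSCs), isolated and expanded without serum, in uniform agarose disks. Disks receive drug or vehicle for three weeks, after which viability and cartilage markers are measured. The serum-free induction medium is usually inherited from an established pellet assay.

The assay is interpretable only if its vehicle controls stay alive. In an inherited pellet medium, these MSCs can die in agarose within about ten days, and that background loss could obscure a drug's effect or be mistaken for toxicity. Qualifying the medium on pellets or embedded chondrocytes will miss the problem, since both survive in it. The remedy is to give every group 5% of the defined expansion medium SPE-IV for the entire exposure, which still allows chondrogenesis.

1. Make the assay medium from high-glucose DMEM, with final concentrations of 5% SPE-IV, 50 ng/mL BMP-2, 10 ng/mL TGF-β3, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 1 mM sodium pyruvate, and 1% each of insulin-transferrin-selenium and penicillin/streptomycin. Do not presume that albumin-containing ITS+ can stand in for SPE-IV, whose protective factor is unknown.
2. Form 100 µL disks of 2% low-melting agarose, each holding 900,000 first-passage cells, and transfer them to 24-well plates.
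3. Assign drug and vehicle groups, plus an extra vehicle group lacking SPE-IV.
4. Exchange the medium, with its treatment, daily for three days and subsequently every two to four days.
5. Near day 10, examine undigested disks with a live/dead stain. Compare the two vehicle groups, and continue only if the supplemented one is healthy.
6. After 21 days, treat each disk with 500 µL of agarase (100 U/mL) at 37°C for an hour.
7. Add fixable viability dye, label surface integrin α10, and then fix and permeabilize for procollagen IIB staining.
8. Compare IIB-positive percentages among live cells by flow cytometry, since α10 alone undercounts conversion. Around half the freed cells may be dead even without drug, so read toxicity from the undigested disks.

The 5% level is a starting value from a single laboratory, and its influence on drug responses is unknown. Hold it constant across treatments. Recheck survival and differentiation whenever the expansion medium, hydrogel or tissue source changes.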